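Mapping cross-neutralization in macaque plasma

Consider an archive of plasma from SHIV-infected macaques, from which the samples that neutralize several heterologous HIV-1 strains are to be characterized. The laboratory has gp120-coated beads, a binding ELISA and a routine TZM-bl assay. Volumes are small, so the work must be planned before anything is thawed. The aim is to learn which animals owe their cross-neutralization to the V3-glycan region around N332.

Reserve plasma from every animal for titration against N332-supersite glycan knockouts. One serviceable design pairs single and double knockouts with their wild-type parents in at least four strains that the plasma neutralizes, ideally of different subtypes. Divide each wild-type ID50 by the knockout ID50. Ratios above 2 in four or more strains show dependence on those glycans, though confirming the epitope takes an isolated antibody.

It is tempting to save material by adsorbing first and following up only the samples that lose activity. In human HIV-1 infection, however, some broad plasmas that depend on N332 keep most of their titer after adsorption on monomeric gp120, even when ELISA finds no gp120 binders left. Laboratories differ in how much of this they see, and whether your macaques share the behavior needs checking.

To find out, choose a poorly depleted, knockout-sensitive sample and run its gp120-adsorbed and control-bead portions against a responsive virus pair. A ratio still above 2 after adsorption means that the beads left N332-dependent activity behind. Either way, classify each animal by its knockout ratios.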